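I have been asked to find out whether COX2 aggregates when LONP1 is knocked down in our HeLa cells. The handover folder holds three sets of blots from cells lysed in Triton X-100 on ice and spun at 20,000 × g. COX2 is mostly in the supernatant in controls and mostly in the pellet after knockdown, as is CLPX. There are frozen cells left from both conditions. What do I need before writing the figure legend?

Ordinarily I would call that pellet aggregated, but mild detergent can leave a membrane protein in easily dispersed material that also sediments. I will split fresh lysates from both conditions, sonicate one half on ice before centrifugation, starting with eight 5-second pulses, and compare pellet/(pellet + supernatant) between halves. CLPX should stay pelleted after knockdown, with SOD2 and VDAC extracted. If the excess COX2 persists, aggregation is supported. If it disperses, I will write "detergent-insoluble but sonication-sensitive," without assuming native folding. For now, I can claim only reduced extractability.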